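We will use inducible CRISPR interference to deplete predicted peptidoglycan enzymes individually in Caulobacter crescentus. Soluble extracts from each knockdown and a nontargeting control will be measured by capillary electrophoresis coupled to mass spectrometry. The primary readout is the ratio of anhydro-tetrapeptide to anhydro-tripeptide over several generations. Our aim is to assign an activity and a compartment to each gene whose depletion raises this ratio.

Because turnover fragments reflect the wall's composition, depleting either a periplasmic L,D-transpeptidase or a cytoplasmic L,D-carboxypeptidase could raise the ratio. For every hit, we will therefore quantify UDP-MurNAc-tetrapeptide, profile digested sacculi, and repeat knockdown and control without the importer AmpG, sampling cells and medium.

Precursor accumulation, retained 3-3 links and an import-dependent shift will support a carboxypeptidase. Absent precursor, depleted wall tripeptides and 3-3 links, and an import-independent shift will support a transpeptidase. These signatures may differ between species, so purified-protein assays will check each assignment.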